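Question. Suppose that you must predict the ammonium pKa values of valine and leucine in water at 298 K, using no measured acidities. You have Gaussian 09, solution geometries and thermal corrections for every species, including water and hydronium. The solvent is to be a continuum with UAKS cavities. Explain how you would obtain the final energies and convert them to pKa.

Model answer. The calculation subtracts energies of differently charged solutes, each assumed to fit inside a cavity. Electron density does not stop at a cavity wall, however, and the amount outside changes with protonation. Errors in accounting for it therefore need not cancel on subtraction.

Here a zwitterion becomes an anion while water becomes hydronium, and no measured acid anchors the scale. Theory alone does not give the sign of the remaining error. In practice, IEF-PCM with these cavities tends to run high, by as much as two units or so, and its treatment of the outlying density is probably a contributor. Both amino groups would appear too basic.

I would therefore choose D-PCM with explicit escaped-charge compensation, gaining roughly 0.5–1 unit in root-mean-square error. D-PCM alone gives no such gain. For every species I would run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, keeping this basis because a larger one usually worsens the predictions. After adding thermal corrections, I would calculate ΔG for proton transfer to water, in kcal/mol with all species at 1 M, and report pKa = ΔG/1.364 − 1.74.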